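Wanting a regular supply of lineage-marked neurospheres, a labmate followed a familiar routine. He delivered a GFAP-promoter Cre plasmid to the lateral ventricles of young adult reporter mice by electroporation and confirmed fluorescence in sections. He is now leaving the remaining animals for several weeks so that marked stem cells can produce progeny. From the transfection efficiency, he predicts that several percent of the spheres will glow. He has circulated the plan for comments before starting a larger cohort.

He should expect a normal sphere yield with almost none labeled. A promoter can act only in cells that receive the plasmid, and this route appears to favor ependymal-layer cells over the sphere-forming lineage. Waiting as long as eight weeks does not help. A few labeled neuroblasts may appear in the brain, but they do not show that sphere founders were reached.

The better route is tamoxifen induction in GFAP-CreERT2 reporter mice, although deeper astrocytes also recombine. Since the evidence on electroporation is limited, he should culture about three of his existing animals alongside three induced ones. He should fix a minimum sphere size first and tally fluorescent clusters of 5-10 cells separately. Such clusters fade despite extra feeding, FGF2 or LIF, so any apparent positive must also survive passaging.

He can then calculate p, the labeled fraction of full-sized spheres. The number of mice needed is the desired number of labeled spheres divided by (p × spheres per mouse). If electroporation gives none, he should cancel the additional surgeries and use tamoxifen.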